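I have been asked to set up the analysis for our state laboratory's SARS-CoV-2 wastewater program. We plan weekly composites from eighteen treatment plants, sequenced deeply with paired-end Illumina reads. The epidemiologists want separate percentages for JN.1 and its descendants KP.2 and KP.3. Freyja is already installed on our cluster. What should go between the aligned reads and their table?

These are close relatives, and Freyja's single root barcode per lineage shifts abundance among such neighbors even with deep coverage. I could end up reporting a descendant alone while JN.1 is still common, along with minor lineages that aren't there. If, as seems likely, the shifting comes from genomes that depart from their root and share a neighbor's mutations, extra reads would only measure the same mismatch more precisely.

I'll use WEPP, which should leave me with about a fifth of the abundance error on short reads. It selects individual haplotypes from a mutation-annotated tree and fits their proportions to the allele frequencies, weighted by depth. With the defaults, it merges anything under 0.5% into the nearest candidate, refits, brings in the survivors' neighbors, and repeats until stable or ten rounds are done.

The tree needs regular attention, because either tool will miss a lineage that isn't in it. Each weekly run will therefore start by fetching a complete, current, lineage-labeled tree, continue with WEPP, and finish by totaling haplotypes within each lineage.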